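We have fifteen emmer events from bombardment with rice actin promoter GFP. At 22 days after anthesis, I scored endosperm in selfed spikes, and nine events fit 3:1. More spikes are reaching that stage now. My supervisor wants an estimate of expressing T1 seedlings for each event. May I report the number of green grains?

That number will probably be too high. Green endosperm sometimes accompanies a nonexpressing embryo, even with the actin promoter. Nine expressing seedlings from ten green grains is a fair average, but some events deliver zero, and your 3:1 families are not exempt.

Use the coming spikes to test all fifteen separately. Score each endosperm, including dark ones, isolate its embryo, and score again after a few days of germination. Among grains with green endosperm, find the proportion whose seedlings also glow. Report that event's green grain count multiplied by this proportion.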